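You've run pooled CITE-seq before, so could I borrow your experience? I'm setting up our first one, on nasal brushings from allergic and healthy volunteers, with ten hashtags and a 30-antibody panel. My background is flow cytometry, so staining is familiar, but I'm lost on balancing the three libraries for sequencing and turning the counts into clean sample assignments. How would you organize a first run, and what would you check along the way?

I haven't run experiments myself, but I'd start with a one-lane pilot of about four samples, mixing allergic and healthy donors in every pool. Check by flow that your dissociation spares the epitopes and that the hashtags stain both epithelial and immune cells.

Match the TotalSeq format to your kit. Fc block, stain for 30 minutes on ice with titrated antibodies, wash three times, then pool equally and filter. Aim for over 80% viability and 10,000 recovered cells. With scant brushings, hash first and stain the panel on the pool.

Request about 30,000 reads per cell for RNA, 5,000 for antibodies and 1,000 to 2,000 for hashtags, roughly 80:15:5 by molarity. TotalSeq-A gives separate hashtag and antibody libraries, whereas B and C combine them. Check fragment traces before pooling, and save some of each library for topping up, though about 100 hashtag counts per cell usually suffices unless staining is noisy.

Count with Cell Ranger, remove poor cells, then assign samples with deMULTIplex2 on the raw hashtag counts. Seurat's HTODemux on CLR-normalized counts is a useful comparison, but may overcall doublets at high depth, though that's less certain for antibody tags. Look for two peaks per tag, much as in flow, roughly 70 to 85% singlets, and about 6% called doublets for this pilot on a standard chip. Check whether negatives concentrate in one cell type, since discarding them would bias your comparison. Souporcell can rescue those cells by genotype without reference SNPs.

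Keep mitochondrial cutoffs lenient for epithelium, and expect poor eosinophil recovery, so count those by flow on a spare aliquot.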